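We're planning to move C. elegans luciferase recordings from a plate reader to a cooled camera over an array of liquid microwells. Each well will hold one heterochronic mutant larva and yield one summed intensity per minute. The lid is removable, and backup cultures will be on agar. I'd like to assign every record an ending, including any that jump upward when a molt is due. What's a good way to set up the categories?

Best answer: Notice that your camera still reduces a whole animal to a single value. Sorting such values can give beautifully consistent categories, but it can't tell you what physically happened in each. The names have to come from looking at the individuals that produced the records, since others kept elsewhere may never undergo the same event.

You will be tempted to name the upward jumps "burst", because vulval bursting does raise the signal. If some have another origin, that category will inflate immediate mortality, and the molt count may fall short too.

In plate-reader assays, a steep rise that takes the place of a dip can mark failure to shed the pharyngeal cuticle. The anatomical evidence comes from lin-28; lin-46 animals, which look normal on agar, and the extra light has no established explanation. For your mutants and chambers, treat it as a possibility to test.

Begin with descriptive classes: normal dips, clean cessation, a rise replacing a dip, a rise after a completed dip, and incomplete dips. Stop a pilot after the jumps, lift the lid and recover animals by well position, including normal-trace controls of the same genotype. Inspect both head and vulva with differential interference contrast. Use "burst" for tissue extruded through the vulva, and "attempted molt, shedding failed" for old cuticle tethered through the mouth plug.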